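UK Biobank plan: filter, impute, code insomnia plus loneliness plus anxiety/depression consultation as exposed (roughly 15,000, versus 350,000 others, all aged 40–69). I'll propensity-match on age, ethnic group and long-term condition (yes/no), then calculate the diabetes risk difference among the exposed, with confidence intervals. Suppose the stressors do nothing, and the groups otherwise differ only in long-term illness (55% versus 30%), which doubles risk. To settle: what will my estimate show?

If risk without long-term illness is r, the exposed average 1.55r and the others 1.30r, so the crude risk ratio is about 1.19 despite no effect of the stressors. Matching should remove that gap by selecting controls who also have 55% illness. There are about 105,000 ill controls for 8,250 ill exposed participants, so matches are plentiful.

Could yes/no coding leave confounding behind? It would if the exposed ill were sicker than the ill controls. Here, though, the groups differ only in how often illness occurs, and it doubles risk in both, so the binary variable captures the whole difference.

For precision, assuming a diabetes risk of roughly 5% and 15,000 matched pairs, the standard error is about 0.25 percentage points.

My estimate should therefore be close to zero, with a 95% interval of roughly ±0.5 percentage points that covers zero about 19 times in 20. The crude excess will disappear on matching.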